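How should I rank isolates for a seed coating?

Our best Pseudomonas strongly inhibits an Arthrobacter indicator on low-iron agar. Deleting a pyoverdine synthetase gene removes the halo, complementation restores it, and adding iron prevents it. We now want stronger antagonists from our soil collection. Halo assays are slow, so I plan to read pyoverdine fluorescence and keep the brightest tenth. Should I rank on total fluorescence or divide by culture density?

Either ranking could select the wrong isolates, because you have not yet shown that pyoverdine makes the halo. Deletion and complementation show that the gene is required. Iron represses the same pathway, so it supplies no independent confirmation. A different antimicrobial that depends on pyoverdine machinery or signalling would give all your results. Check your best strain first.

1. Test pure material, which is the most informative step. Pass filtered supernatant over C18, wash with water, elute with 70% acetonitrile and remove the solvent. Use HPLC to check for co-purifying metabolites. Apply doses below, at and above what the strain produces to Arthrobacter on your usual agar, with iron-saturated and solvent controls. A slight effect does not explain a strong halo.

2. See whether brightness and antagonism come apart. Measure pyoverdine and activity in several low-iron media, including glucose minimal and casamino acids, and check any inactive mutants for pyoverdine. Assay extracts on a single agar, since medium can change the indicator's sensitivity. High production without activity undermines your screen.

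3. Locate the activity. Extract cells and supernatant from the active medium with ethyl acetate, saving the water layer, which holds pyoverdine. Separate by reversed-phase HPLC, finishing with a hold at 100% acetonitrile to recover very hydrophobic compounds. Assay every fraction, and treat the deletion strain identically.

4. Delete other candidate pathways, such as lipopeptide synthesis. A halo that shrinks but persists suggests several contributors.

If realistic doses reproduce the halo and activity purifies with pyoverdine, fluorescence is a reasonable prescreen. Dividing by density then estimates output per cell, though your hits still need halo assays. Otherwise, rank directly on inhibition.

Siderophores often really are the inhibitor. Evidence for the alternative is thin and does not tell us how common it is, so let these checks decide for your strain.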